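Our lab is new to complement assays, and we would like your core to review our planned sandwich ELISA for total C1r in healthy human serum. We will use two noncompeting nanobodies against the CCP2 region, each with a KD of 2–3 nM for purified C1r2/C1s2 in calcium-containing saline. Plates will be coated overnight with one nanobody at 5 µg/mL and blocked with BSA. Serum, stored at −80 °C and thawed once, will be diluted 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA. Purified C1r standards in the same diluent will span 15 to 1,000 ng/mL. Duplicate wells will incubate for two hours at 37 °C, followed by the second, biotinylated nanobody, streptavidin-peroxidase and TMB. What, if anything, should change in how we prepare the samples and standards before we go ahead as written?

Will the samples fall within the curve? I expect roughly 50 µg/mL C1r in healthy serum, and 50,000 ng/mL ÷ 100 = 500 ng/mL, which fits. A single thaw from −80 °C does not concern me.

Is C1r in the same form in samples and standards? Not necessarily. The standard is free C1r, whereas serum C1r sits largely in the calcium-dependent C1 complex with C1s and C1q. The affinities were measured without C1q, so they cannot tell me whether both CCP2 epitopes remain accessible among its collagen stalks. Masking could make serum read low despite an excellent standard curve.

Wouldn't calcium-free PBS take the complex apart anyway? It might partly do so, helped by dilution and two hours at 37 °C. But serum contributes about 2.4 mM ÷ 100 = 24 µM total calcium, and PBS contains no strong chelator. I would not rely on complete, uniform dissociation, whereas EDTA should release C1r as dimers resembling the standard.

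Could chelation spoil nanobody binding, given that it was measured in calcium? I think that unlikely, because the calcium sites lie in the CUB and EGF domains rather than CCP2.

What about activation and capture by C1 inhibitor during the warm incubation? That can happen, but the inhibitor attacks the protease domain and leaves CCP2 intact, so I consider it a smaller risk.

What would I change, then? I would add 10 mM EDTA, at pH 7.4, to the diluent for both serum and standards, and preincubate both for about 30 minutes at room temperature before loading. On the first plate, I would check that serially diluted serum runs parallel to the standards. I am fairly confident this will give a sound measure of total C1r, though unsure how much the original diluent would have underestimated it.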